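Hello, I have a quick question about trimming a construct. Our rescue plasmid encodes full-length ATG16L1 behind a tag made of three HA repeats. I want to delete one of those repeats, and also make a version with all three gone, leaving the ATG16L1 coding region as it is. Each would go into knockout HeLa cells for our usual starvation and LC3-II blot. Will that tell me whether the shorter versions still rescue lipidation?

Yes. Repeat deletions mislead when they cut into ATG16L1's WD40 propeller. In reconstituted HeLa knockouts, removing one of those repeats essentially abolishes canonical lipidation, while removing the domain permits a delayed response, although results vary among labs.

Your repeats belong to the tag. Every version retains the complete propeller and the rest of ATG16L1, so neither problem arises. Make the two constructs, run your usual blot with the original plasmid and knockout cells, and use the shortest version that restores LC3-II.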